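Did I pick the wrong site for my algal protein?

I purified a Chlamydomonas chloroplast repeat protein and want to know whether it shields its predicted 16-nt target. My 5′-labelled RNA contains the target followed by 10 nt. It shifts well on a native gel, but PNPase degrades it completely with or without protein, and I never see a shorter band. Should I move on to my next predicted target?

Keep this target for now. PNPase may be engaging on those ten extra nucleotides and then pushing your protein off. Reorder the RNA with 0–1 nt after the site and a 3′ hydroxyl. Measure full-length signal after digestion divided by that in a protein-only lane, expecting no shorter product. Even partial survival counts if it is dose-dependent and absent with BSA or nonbinding RNA. For the boundary, try Dis3 on a separate tailed substrate.

Support comes from one yeast protein, and other labs' experience varies, so compare both designs yourself.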